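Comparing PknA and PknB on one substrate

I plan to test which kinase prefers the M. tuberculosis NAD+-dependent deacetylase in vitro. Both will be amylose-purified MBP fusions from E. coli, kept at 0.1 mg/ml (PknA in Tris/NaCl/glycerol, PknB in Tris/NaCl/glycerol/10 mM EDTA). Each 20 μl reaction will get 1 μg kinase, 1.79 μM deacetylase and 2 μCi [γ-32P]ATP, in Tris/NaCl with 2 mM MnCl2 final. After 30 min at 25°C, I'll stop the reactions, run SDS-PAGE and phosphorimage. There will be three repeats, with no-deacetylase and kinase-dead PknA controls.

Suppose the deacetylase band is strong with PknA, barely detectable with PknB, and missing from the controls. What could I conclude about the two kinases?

You could conclude that PknA phosphorylates the deacetylase in vitro, but not that it does so better than PknB. The PknB reaction would be inhibited by its own storage buffer.

At 0.1 mg/ml, 1 μg of kinase takes 10 μl, which is half the reaction. PknB therefore brings in EDTA at a final 5 mM, against only 2 mM MnCl2. EDTA binds Mn2+ very tightly in a one-to-one complex, leaving essentially none free. These kinases need divalent metal to transfer phosphate from ATP, so you would expect a barely detectable band even if the deacetylase were an excellent PknB substrate. PknA receives no EDTA and has the full 2 mM available.

Your controls support the PknA result by showing that the band needs both the deacetylase and active kinase. They do not show that PknB can work in its reaction mixture. PknB autophosphorylation should also be weak or absent on the same gel, which would point to general inhibition.

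Before running the comparison, dialyse or desalt both kinases into the same EDTA-free buffer and remeasure their concentrations. Confirm that each is active by autophosphorylation or with a general substrate such as myelin basic protein, then compare deacetylase labelling over a short time course at matched molar kinase concentrations. If PknB is demonstrably active and still labels the deacetylase poorly, you can conclude that PknA is the more effective kinase under those conditions.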